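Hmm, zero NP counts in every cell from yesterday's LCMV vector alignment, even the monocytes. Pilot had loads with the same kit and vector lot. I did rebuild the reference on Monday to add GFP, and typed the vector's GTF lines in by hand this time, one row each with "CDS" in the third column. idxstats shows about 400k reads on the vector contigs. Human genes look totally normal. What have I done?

Almost certainly it's the "CDS" in column three. Cell Ranger and STARsolo build their gene models from "exon" rows, so your reads align to the vector contigs but never get assigned to a gene. The 400k reads suggest the libraries are fine.

1. Change "CDS" to "exon" on every vector row, including GFP. Give each a gene_id, transcript_id and gene_name, keep all nine columns tab-separated, and match the contig names to the FASTA exactly.
2. Compare the strands and coordinates with the pilot GTF, or just copy its working rows if the contigs are unchanged. LCMV is ambisense, so NP belongs on the minus strand of a conventional genomic-sense S segment, or plus if you supplied the NP coding sequence alone.
3. Rebuild the reference in a fresh directory, check that NP and GFP appear in star/geneInfo.tab, and rerun one sample before the rest.

For a quick confirmation now, look at a few NP reads in yesterday's Cell Ranger BAM. They should have RE:A:I, meaning intergenic, and no GX tag.

If counts stay at zero after the fix, view the reads in IGV. Antisense assignment points to the wrong strand, while low mapping quality suggests you duplicated vector sequence when adding GFP. Also avoid overlapping gene entries on the same strand, since ambiguous reads are discarded.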